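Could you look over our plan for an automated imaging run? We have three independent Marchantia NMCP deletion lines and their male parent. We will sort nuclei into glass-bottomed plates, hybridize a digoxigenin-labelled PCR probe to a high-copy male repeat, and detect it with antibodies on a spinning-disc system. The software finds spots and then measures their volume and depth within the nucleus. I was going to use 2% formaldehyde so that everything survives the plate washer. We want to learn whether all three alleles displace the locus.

The usual approach is to fix firmly, tune the assay on the parent and let the software measure whatever spots it finds. Its flaw is that fixation compatible with the parent can leave NMCP mutants without signal, despite the high copy number. Your software would silently omit those nuclei.

1. Make 0.1% formaldehyde your starting condition for all four lines. This is the change that matters most. Multiply final volume by target concentration and divide by stock concentration, which gives 250 µL of 16% stock in a final 40 mL.
2. Devote the first plate to every line fixed at 0.1%, 0.3% and 1%. Use one temperature and one duration, such as 30 minutes under vacuum, and include the real washing programme.
3. Have the software find intact nuclei by DAPI first, then calculate the fraction with signal. Inspect images to ensure that faint, diffuse signals count, since they may belong to the most altered nuclei.
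4. For any blank line, hybridize chromosome spreads fixed in 3:1 ethanol and acetic acid. A positive spread excludes loss of the repeat and directs you back to preparation, beginning with less formaldehyde.
5. Adopt a single concentration that preserves outlines and gives high, similar detection across the lines.
6. Verify that the parent still shows its usual pattern. Also image nuclei before and after hybridization and compare their size and shape, because a normal parent cannot tell you whether the mutants were damaged.
7. Compare volume and edge distance only among wells with matching fixation, and give each line's detection rate.

Treat 0.1% as a working value. It rests on qualitative evidence for a single repeat in this species, and the idea that crosslinks obstruct denaturation or probe access remains untested. Your first plate will show whether it suits these alleles.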